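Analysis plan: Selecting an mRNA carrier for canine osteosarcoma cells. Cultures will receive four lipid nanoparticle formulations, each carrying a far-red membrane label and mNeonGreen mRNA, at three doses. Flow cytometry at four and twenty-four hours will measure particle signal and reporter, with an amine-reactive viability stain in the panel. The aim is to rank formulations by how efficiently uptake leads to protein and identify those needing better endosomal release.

Particle-positive cells lacking reporter will be traced back to their scatter position and checked with propidium iodide (PI) and Annexin V before any ranking. Lipid nanoparticles can generate injured cells with low forward scatter that contain plenty of particles but scarcely express. If the viability stain admits them, toxicity will resemble poor release.

1. Main and low-forward-scatter singlets will be gated separately against untreated cultures at every dose and time.
2. Unfixed aliquots will receive PI (5 µg/mL) and titrated Annexin V in calcium-containing binding buffer for 15–30 minutes at room temperature, protected from light. They will be diluted in binding buffer and read unwashed. Channel conflicts will be handled with parallel wells given unlabelled particles with non-fluorescent cargo.
3. Rankings will use main-population cells negative for both stains. Counts, frequency, uptake and expression will be reported for each population.

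The amine-reactive stain will be used alone only if it matches PI/Annexin V on treated cultures. eFluor 450 can overlook about half the injured cells in HeLa, but whether this extends to canine cells or other dyes is unknown.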